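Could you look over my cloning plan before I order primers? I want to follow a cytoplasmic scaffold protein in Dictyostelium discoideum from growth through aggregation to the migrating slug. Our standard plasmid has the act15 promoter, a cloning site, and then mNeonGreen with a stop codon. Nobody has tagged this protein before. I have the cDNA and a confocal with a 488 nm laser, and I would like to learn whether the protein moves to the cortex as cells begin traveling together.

Order primers for three constructs. Your standard plasmid leaves mNeonGreen's own C-terminus free, and such fusions can look excellent during growth yet lose most of their fluorescence by the slug stage.

1. Build mNeonGreen, linker, scaffold, stop codon. This is the mNeonGreen version to favor if the scaffold tolerates an N-terminal tag.
2. Build scaffold-Achilles in case the tag has to come last. This yellow protein stays bright in slugs and works with your laser and a GFP emission filter.
3. Keep your original design for comparison.

Use one vector, promoter and set of imaging settings throughout. Measure background-subtracted intensity in growing cells and in the front and back of about ten slugs per construct. Divide the slug median by the growing-cell median to obtain retention. A value far below that of Achilles points to the fluorophore or its position.

The comparison is worth doing because laboratories report mixed results, and the benefit of reversing the order is established only for Lifeact. Before interpreting cortical recruitment, look for aggregates and confirm the location with an independent marker.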